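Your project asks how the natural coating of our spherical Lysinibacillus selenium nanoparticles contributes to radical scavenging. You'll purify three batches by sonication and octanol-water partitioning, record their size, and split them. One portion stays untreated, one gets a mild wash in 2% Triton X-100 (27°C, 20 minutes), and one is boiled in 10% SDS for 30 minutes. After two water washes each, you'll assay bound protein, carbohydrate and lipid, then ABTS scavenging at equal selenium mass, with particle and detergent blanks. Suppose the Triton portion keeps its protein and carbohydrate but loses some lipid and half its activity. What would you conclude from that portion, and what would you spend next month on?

The tempting reading is that lipid supplies half the scavenging, since it was the only measured component to fall. This requires that the wash changed the coating while leaving the amount of reactive surface the same.

Particle loss during washing is handled by assaying equal selenium mass. The blanks cover particle color and direct reaction of detergent with ABTS, and three batches guard against one odd preparation. Adsorbed Triton could mask some sites, which a detergent blank would miss, although two washes should reduce it.

The weaker assumption is that equal mass means equal surface. Size was recorded before the split, and the coating is what keeps these particles apart. Removing lipid and then pelleting twice could let them pack into compact aggregates or fuse, although results differ between labs on whether detergent treatment enlarges these particles. For spheres, area per unit mass varies inversely with diameter, so doubling the diameter halves the area. Loose clusters would lose less, but could still settle or restrict access during the assay. Protein and carbohydrate would remain in the pellet and be fully counted. The result would be less lipid, unchanged protein and carbohydrate, and half the activity, even if lipid scavenged nothing.

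The chemistry makes this alternative credible. Lipids of Bacillus relatives are rich in saturated branched chains, which reduce the ABTS radical poorly, whereas protein cysteine, tyrosine and tryptophan react readily. The SDS portion cannot resolve the matter, because boiling strips several components and can itself aggregate or crystallize selenium.

The Triton portion therefore shows only that the wash lowers activity per unit selenium, and a month spent identifying antioxidant lipids would risk chasing a loss of surface. The month should go to repeating the treatment and sizing the portions after their final wash, by light scattering in assay medium and electron microscopy, then testing whether redispersion restores activity. Lipid becomes worth pursuing as a scavenger if the deficit persists at matched size and dispersion.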